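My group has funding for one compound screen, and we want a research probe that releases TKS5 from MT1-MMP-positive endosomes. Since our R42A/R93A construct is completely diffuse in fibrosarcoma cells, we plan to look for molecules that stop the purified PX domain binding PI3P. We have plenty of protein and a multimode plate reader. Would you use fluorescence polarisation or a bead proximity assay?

Either could yield lipid blockers that barely move TKS5. Your construct disables two functions: R42A eliminates detectable lipid binding yet leaves MT1-MMP association and most recruitment, while R93A eliminates association and recruitment despite largely normal lipid binding.

Before spending, compare these single mutants for lipid binding, MT1-MMP co-immunoprecipitation and endosomal intensity. Include endogenous MT1-MMP levels, because existing evidence relies mostly on overexpression. If R42A stays on endosomes, screen by imaging TKS5 displacement in cells. Avoid a purified PX–tail assay, since the association may be indirect.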